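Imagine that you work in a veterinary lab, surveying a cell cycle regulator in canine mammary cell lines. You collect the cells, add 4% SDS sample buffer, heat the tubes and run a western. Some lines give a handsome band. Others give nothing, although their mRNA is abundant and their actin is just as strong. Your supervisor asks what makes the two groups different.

Many of you will suggest degradation or blocked translation. Before you pursue either, ask whether you got the protein into solution. We tend to assume that hot SDS recovers everything, but it can miss enough to push a weak band out of sight. Your actin only tells you that you loaded comparably.

Here is what you do. Take two equal pellets from each line, positives included. Lyse one in your normal buffer and one in that buffer containing 300 millimolar sodium chloride. Sonicate and heat them alike, load the same number of cells per lane, and compare whole bands on one blot without saturating them.

Why include the positives? Their signal may rise too, turning your story of absent versus present into one of low versus high. Perhaps salt breaks ionic contacts that survive SDS, but that is untested, and the evidence for the effect concerns just one protein.

So repeat your comparison. If salt helps, confirm the band by knockdown and adopt the buffer everywhere. If it does not, keep your buffer and say "undetectable under these conditions."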